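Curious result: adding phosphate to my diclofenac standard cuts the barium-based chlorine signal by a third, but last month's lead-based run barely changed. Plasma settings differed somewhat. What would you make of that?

My best bet is a real difference in reagent chemistry. Phosphate leaves the plasma largely as phosphoric acid, which can consume the barium reagent ions or convert barium chloride ions to phosphate species. Lead binds chloride much more selectively, as its aqueous formation constants suggest, so even the PbH₂PO₄⁺ it forms probably still ionizes HCl. Two runs at different settings can't establish that, though.

The next candidate is the plasma, since gas flows and power change both how much phosphoric acid reaches the spray and how much nitric acid competes with it. Less likely, sodium or potassium from your phosphate salt is trapping chlorine as involatile chloride.

To separate these, run both electrolytes on one day at identical settings, with separate emitters. Hold diclofenac constant and add phosphate at zero, one third, one and three times your present level, using ammonium phosphate or phosphoric acid. Include a phosphate blank, since chloride contamination could mask suppression, and finish with plain standard to check for drift.

Watch the reagent and metal phosphate ions throughout, but judge by the chlorine signal. If barium's falls while PbCl⁺ holds nearly steady, it's the chemistry. Lead's reagent ions can drop much further than PbCl⁺, so normalizing to them would overestimate chlorine. If both metals behave alike, repeat at last month's settings. If the loss disappears with the ammonium salt, blame the counterion.

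Should lead hold up, use it for phosphate-rich samples, checking spike recovery since its tolerance is uncertain in real matrices and above about 500 µmol/L phosphorus. Otherwise, dilute, separate the phosphate on a reversed-phase column, or match your standards to the matrix.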